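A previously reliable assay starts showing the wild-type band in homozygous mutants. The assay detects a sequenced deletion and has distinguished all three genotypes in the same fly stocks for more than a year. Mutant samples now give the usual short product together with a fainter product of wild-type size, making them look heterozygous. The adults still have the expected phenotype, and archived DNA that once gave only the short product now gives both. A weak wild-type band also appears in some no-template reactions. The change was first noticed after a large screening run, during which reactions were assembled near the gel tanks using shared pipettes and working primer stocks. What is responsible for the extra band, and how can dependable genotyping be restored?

The extra band is almost certainly carryover of wild-type PCR product from the screening run, probably in the shared pipettes or working primers. Stray flies could not explain bands in no-template reactions or a change in archived DNA. Patchy positive blanks are typical of low-level contamination.

I would replace everything cheap at once, since that is quicker than tracing the source.

1. Discard working primers, water, opened master mix and extraction buffer. Reorder the primers if their concentrated stocks were opened near the gels or sampled with those pipettes.
2. Move setup to a clean area, ideally another room, with dedicated pipettes, racks, coat and filter tips. Open finished reactions only in the gel area, and bring nothing back.
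3. Wipe benches and racks with fresh 10% household bleach, leave for ten minutes and rinse with water. Ethanol and autoclaving do not reliably destroy amplicons. Keep the old pipettes for gels.
4. Make fresh preps from all three genotypes and run them with about eight no-template reactions and an extraction blank, since one blank can miss sporadic contamination. Use your usual cycle number, preferably no more than 30 to 35.
5. Resume when two independent runs give clean blanks and only the short product in mutants. Then freeze reagents in single-use aliquots.

Test archived DNA separately, as those tubes may now be contaminated too. If only the extraction blank and fresh preps show the stray band, replace the extraction materials. If no-template reactions remain positive, swap reagents one at a time.

Should the band persist, redesign with at least one primer outside the old amplicon, so that the old product cannot amplify. This is also the best first move if you are short of time. Using dUTP with uracil-DNA glycosylase helps prevent recurrence, but will not remove existing contamination.

Finally, retest every heterozygous call made during or since the screen, and recheck any crosses that relied on them.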